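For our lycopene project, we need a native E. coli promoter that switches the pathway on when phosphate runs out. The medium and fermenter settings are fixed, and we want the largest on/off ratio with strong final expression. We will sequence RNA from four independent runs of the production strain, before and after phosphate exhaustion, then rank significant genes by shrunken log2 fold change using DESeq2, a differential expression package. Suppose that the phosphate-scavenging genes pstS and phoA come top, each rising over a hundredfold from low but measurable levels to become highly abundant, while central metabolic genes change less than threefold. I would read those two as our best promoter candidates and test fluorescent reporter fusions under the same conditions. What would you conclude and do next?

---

Your reading depends on high transcript counts reflecting promoters that really switch from weak to strong, so it is worth asking where else those counts could come from.

When phosphate runs out, growth slows and the RNA pool changes, so a gene can gain share simply because others decline. That could distort the exact ratios, but it is very unlikely to produce a hundredfold rise while central metabolic genes stay within threefold. A near-zero denominator could also inflate a ranking, but your baselines are measurable, you have four independent runs, and shrinkage restrains noisy estimates. A large ratio could still end in feeble expression, except that both transcripts become highly abundant.

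The cells might instead be responding to something that coincides with exhaustion, such as slowing growth. Here I am drawing on established E. coli biology: pstS and phoA are directly activated by PhoB when phosphate is scarce. You are also measuring the production strain under the fixed process conditions, so there is no change of setting in which the response might fail to transfer.

Next, the promoter leaves its native transcript behind when you clone it. Some of the abundance could reflect RNA stability, and starved cells might translate a new message poorly. Those are real uncertainties, but they are exactly what your reporter fusions test, by asking whether each promoter drives a foreign protein before and after exhaustion in the same fermentation. They give no reason to insert another experiment first.

I would conclude, with good confidence, that pstS and phoA are your best-supported promoter candidates, although the sequencing cannot tell you which will perform better in a construct. Build the two fluorescent fusions, run them under the same conditions as you propose, and take the one with the better on/off ratio and strong final expression into the lycopene pathway.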